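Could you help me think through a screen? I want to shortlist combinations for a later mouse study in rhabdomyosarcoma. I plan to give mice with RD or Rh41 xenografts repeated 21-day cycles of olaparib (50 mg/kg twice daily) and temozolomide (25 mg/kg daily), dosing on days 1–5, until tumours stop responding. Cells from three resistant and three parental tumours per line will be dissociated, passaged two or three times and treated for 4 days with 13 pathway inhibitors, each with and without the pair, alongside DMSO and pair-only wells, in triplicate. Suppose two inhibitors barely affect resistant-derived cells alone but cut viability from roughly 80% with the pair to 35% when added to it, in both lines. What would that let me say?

Consider what one of these tumour cells goes through. Its lineage survives repeated five-day drug pulses, each followed by sixteen days without treatment. It then meets an hour or so of enzymes, lands on plastic and divides drug-free for perhaps two or three weeks. Could it have lost its resistance by the time you test it? Protection supplied by stroma or poor drug delivery would vanish, and a transient tolerant state could fade. However, resistance selected over repeated cycles has already persisted through comparable drug holidays, and heritable changes should usually survive a few passages. Your design also checks this directly. Roughly 80% viability with the pair indicates retained resistance, provided the parental cultures fall well below that at the same doses.

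The cell also arrives with mouse neighbours, and fibroblasts could make a culture look resistant. They would have to make up much of the well to explain your numbers, which is unlikely alongside fast-growing RD or Rh41 cells, and the parental cultures get the same handling.

During the four-day assay, the cell has time to replicate through temozolomide damage and trapped PARP, so the relevant stress is present when the inhibitor acts. If the inhibitor alone leaves about 95% viability, independent effects predict about 76% for the triple combination. Your 35% is far below that.

You could therefore say that both inhibitors substantially sensitise cells from resistant tumours to olaparib plus temozolomide in culture, in two rhabdomyosarcoma lines, and that is a sound basis for shortlisting them. Your parental arms will show whether the effect is specific to resistance or is general sensitisation, and either could be useful. The screen does not establish that the targeted pathways caused resistance, and the mouse study will need to show that the combinations are tolerable and control resistant tumours.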